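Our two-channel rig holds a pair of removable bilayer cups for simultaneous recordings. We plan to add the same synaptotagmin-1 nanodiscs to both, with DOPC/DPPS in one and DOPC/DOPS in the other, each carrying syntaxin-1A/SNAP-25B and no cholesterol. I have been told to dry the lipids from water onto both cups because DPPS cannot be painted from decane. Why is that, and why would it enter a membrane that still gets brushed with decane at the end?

DPPS does not dissolve in decane, as judged from practical handling rather than solubility data, probably because its straight chains pack together so tightly. Why drying succeeds is unsettled. Water and decane together may let DPPS enter the bilayer, or decane may favor DOPC and leave less DPPS than you supplied. Either way, quote the starting ratio.

DOPS is no substitute. Synaptotagmin-1 penetrates it and stabilizes pores in response to calcium, whereas DPPS largely prevents both in cholesterol-free membranes.

For each cup, mix 5 µl of 30 mM aqueous lipid, at 80:20, with 1 µl of t-SNARE liposomes (about 400 µM lipid, 400 nM protein). Dry this over the aperture, horizontally under vacuum, for 60 minutes. Mount immediately, add 25 mM HEPES, 10 mM KCl, pH 7.4, to trans, and press on the cup to unplug the aperture. Fill cis with 25 mM HEPES, 100 mM KCl, and reseal with plain decane. Once bilayers form, exchange the cis buffer and add nanodiscs.

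Dry both cups together, so that your two channels share one preparation.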